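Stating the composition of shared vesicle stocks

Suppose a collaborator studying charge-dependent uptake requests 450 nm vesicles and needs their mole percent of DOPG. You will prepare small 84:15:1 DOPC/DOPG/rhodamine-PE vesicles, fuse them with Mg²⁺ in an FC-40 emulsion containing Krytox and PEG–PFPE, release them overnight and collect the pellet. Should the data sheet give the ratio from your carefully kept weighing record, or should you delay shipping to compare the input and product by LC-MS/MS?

Copying the weighing record would understate DOPG by more than half. DOPC and the dye are retained about a third as well as DOPG in this preparation, so take the time to measure.

1. Reserve starting material alongside the final pellet, because retention requires both.
2. Run LC-MS/MS on each with EquiSPLASH at 0.05 μg/mL per lipid, so their signals can be compared. The dye, having no matched standard, gets a rougher figure.
3. Take final over initial standardized signal for each lipid and normalize to DOPG. This gives r and cancels losses shared by all three.
4. Multiply each starting fraction by its r and rescale to 100% to obtain the finished composition. Unchanged ratios need no correction.
5. If the product misses the requested fractions tᵢ, first try a pilot at xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ), with identical handling. This supplies extra DOPC and dye.
6. Reanalyze, size and count that pilot, since retention may change and less DOPG may reduce fusion and yield.
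7. Ship with the measured ratio on the data sheet.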